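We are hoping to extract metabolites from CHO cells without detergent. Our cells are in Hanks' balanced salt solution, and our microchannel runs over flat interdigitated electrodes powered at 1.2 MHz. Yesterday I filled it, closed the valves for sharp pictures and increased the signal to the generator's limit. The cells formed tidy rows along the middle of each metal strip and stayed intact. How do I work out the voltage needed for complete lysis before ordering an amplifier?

Those tidy rows point to negative dielectrophoresis, which has moved your cells to where the field is weakest. Your generator may suffice once flow sweeps them across the electrode edges.

Open the valves and pump at 1–2 mm/s. Apply full amplitude, allow several passage times and compare outlet with inlet. Look for cells arriving but neither leaving nor building up. If that happens, work down a volt at a time until survivors emerge, then repeat at other speeds. Keep runs brief and monitor temperature. Verify by counting collected cells, since thresholds depend on cell type.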